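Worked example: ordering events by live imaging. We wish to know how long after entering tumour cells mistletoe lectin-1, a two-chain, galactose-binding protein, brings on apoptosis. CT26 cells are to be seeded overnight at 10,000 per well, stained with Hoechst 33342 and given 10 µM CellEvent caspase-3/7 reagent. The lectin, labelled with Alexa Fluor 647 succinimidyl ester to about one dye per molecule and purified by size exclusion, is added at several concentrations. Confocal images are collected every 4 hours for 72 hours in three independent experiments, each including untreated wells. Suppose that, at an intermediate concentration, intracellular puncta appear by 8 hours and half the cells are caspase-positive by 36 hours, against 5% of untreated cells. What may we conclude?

Let's start with what makes each signal. Far-red puncta report concentrated Alexa dye. Size exclusion removes free dye, so we can reasonably attribute them to endocytosed lectin, although they don't show the few A chains reaching the cytosol. CellEvent lights nuclei after caspase cleavage releases its DNA-binding dye.

Could we get that signal without any lectin effect? Hoechst and repeated illumination can kill cells, but untreated wells share both and reach only 5%. Imaging stress might shift the timing somewhat, but it is an unlikely explanation for 50%.

Could labelling have damaged the lectin? About one dye per molecule is a light modification for a protein this large, and the preparation still enters cells and kills them. Some lost potency would shift the effective dose without reversing the order of events.

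We may conclude that, at this concentration, the labelled lectin is internalised by 8 hours and induces caspase-3/7 activation, consistent with apoptosis, in half the cells by 36 hours. Visible uptake thus precedes that halfway point by roughly 28 hours. This is a population interval, limited by four-hour sampling and our sensitivity for puncta. To get each cell's own delay, we would track individual cells through both events.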